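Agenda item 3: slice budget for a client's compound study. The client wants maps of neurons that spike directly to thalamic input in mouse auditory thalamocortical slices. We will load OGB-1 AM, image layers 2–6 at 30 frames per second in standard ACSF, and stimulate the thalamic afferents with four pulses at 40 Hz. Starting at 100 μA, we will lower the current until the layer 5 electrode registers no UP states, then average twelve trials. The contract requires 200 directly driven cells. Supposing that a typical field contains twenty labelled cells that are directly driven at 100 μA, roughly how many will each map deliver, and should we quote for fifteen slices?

Twenty cells in each of fifteen slices makes 300, which looks like a comfortable margin. But the twenty belong to 100 μA, and we will be mapping at whatever current abolishes UP states. With one field per slice, we need about two thirds of those cells to keep firing after we turn the stimulus down. That assumes direct spiking has a lower threshold than network activity.

The order could easily be the reverse. Individual thalamic inputs are modest, and a resting cortical neuron in a slice generally needs several together to fire. Lowering the current drops axons, turning spikes into subthreshold EPSPs that somatic OGB-1 will barely register. Meanwhile, an UP state may need only a small group of excitatory cells firing anywhere in the connected tissue, including unlabelled cells outside our focal plane. Directly driven cells are what ignite it, so our stopping rule removes UP states by removing the very spikes we are selling.

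Could a useful window survive? Four pulses at 40 Hz allow some summation, and feedforward inhibition can restrain the network while strongly innervated cells fire. However, thalamic synapses depress during the train, and the same inhibition curtails direct pyramidal spiking. We might keep a few fast-spiking interneurons, whose calcium signals are small, and a few excitatory cells. Keeping fourteen of twenty would be surprising.

The imaging settings do little to change this. Thirty frames per second cannot separate direct from polysynaptic spikes by latency, so we cannot simply stay at 100 μA and sort them afterwards. Twelve trials will improve detection of reliable responses, but cannot recover spikes that never happened. At two cells per map, fifteen slices give thirty cells, and the contract takes a hundred slices.

We should not quote for fifteen slices. Our planning figure should be about two directly driven cells per map, with some maps empty, which puts 200 cells at roughly a hundred slices. We can be fairly confident of a large shortfall, although the exact yield is a judgement and could be off severalfold. We should decline to guarantee 200 cells under this protocol.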